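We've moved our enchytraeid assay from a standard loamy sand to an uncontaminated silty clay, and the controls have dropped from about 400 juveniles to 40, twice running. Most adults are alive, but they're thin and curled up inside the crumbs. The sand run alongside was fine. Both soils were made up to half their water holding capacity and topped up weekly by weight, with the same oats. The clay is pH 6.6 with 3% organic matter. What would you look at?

I'd look at moisture first. Clay holds much of its water too tightly for worms to use, so half of capacity can be comfortable in sand and too dry in silty clay. What needs to match between soils is suction, which measures how tightly the water is held. Thin adults curled inside crumbs fit dry soil well, and topping up by weight would simply have maintained the shortage. The pH and organic matter are fine, and the sand run largely clears the culture and oats.

In order, I'd consider these:

- The water is insufficient or unevenly distributed. Recheck the capacity after a thorough soak, then start near 75% of it, adding water gradually to each vessel, and let the soil equilibrate for two or three days. It should be moist through the crumbs without turning to paste. Feel is a poor guide, so use a tensiometer or a water retention curve to adjust towards −40 hPa (pF 1.6). That's a working target for earthworms and may not be best for enchytraeids, so check it with the test below, and document any setting above the usual 60%.
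- The structure keeps worms from their food. Sieve to 2 mm while only slightly damp, fill loosely, and avoid stirring it wet. Grind the oats finely and mix the first ration in. Uneaten, mouldy oats would show that they aren't feeding.
- Juveniles are being missed. Clay hides them and clouds the water, although this wouldn't explain thin adults. Fix and stain with ethanol and Bengal red, then disperse the crumbs and wash over a fine sieve. Add a known number of juveniles to spare clay to check recovery.

The quickest test is clay at 50, 60, 70 and 80% of capacity, with three vessels of ten adults each. Add a sand control and one treatment of clay mixed with about 25% quartz sand. If you can, compare suction in worm-free pots of each, though the drier clay may be beyond a tensiometer's range. After a week, look at body condition and feeding, then carry the best treatments through to juvenile counts. Recovery in wetter clay points to water, whereas recovery only with added sand points to texture.

If nothing helps, this clay may just support low reproduction. Use a texture-matched reference for your comparisons and keep the standard sand for validity, or try Folsomia candida, which is generally less sensitive to texture.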